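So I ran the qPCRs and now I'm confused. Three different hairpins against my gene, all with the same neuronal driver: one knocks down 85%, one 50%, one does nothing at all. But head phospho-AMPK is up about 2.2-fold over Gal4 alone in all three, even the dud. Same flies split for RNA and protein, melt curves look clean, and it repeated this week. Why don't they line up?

Most likely your Gal4-alone control is the odd one out. An identical rise at 0%, 50% and 85% knockdown argues against your gene causing it.

1. Hairpin expression itself is my first suspect. Driving one in neurons can roughly double head phospho-AMPK without silencing anything, though the mechanism is unsettled. Cross your driver to a matched mCherry or luciferase hairpin, plus two against unrelated genes.
2. Genetic background is next, especially if the hairpins share a library. Cross the driver to that library's host stock.
3. Driver dosage or rearing may differ if the control comes straight from the stock. Use heterozygous progeny raised alongside.

Blot these together with your current genotypes and an undriven hairpin, normalising to total AMPK if possible. High signal with the host cross or undriven hairpin indicates background, while a rise only with driven hairpins implicates RNAi itself. Your gene's effect is the knockdown signal divided by the mCherry or luciferase signal. If the matched controls all stay low, check the dud with a second primer pair.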